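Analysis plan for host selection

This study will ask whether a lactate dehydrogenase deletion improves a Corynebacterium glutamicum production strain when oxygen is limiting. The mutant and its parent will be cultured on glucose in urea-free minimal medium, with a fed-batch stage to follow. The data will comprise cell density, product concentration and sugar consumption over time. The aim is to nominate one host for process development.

Slow growth will not exclude the mutant. A Δldh strain making 3-amino-4-hydroxybenzoate grows poorly in urea-free CGXII despite outproducing its parent, and urea improves its growth. Because that evidence covers a single strain, we will add replicate cultures of both our strains with and without urea, at equal agitation, aeration and volume. We will estimate urea's effect on biomass and titre separately for each. If it improves mutant growth without lowering titre, both will receive it in fed-batch. The nomination will rest on fed-batch titre and yield in the same medium.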